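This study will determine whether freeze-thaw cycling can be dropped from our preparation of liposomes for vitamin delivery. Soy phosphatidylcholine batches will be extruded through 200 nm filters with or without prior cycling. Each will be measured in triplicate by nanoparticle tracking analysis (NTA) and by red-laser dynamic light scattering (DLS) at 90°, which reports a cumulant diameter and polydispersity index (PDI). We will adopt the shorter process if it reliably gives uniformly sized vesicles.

All NTA distributions will remain number-weighted for comparison with DLS. Thin-shell intensity conversion appears to make the instruments comparable, but it scarcely helps the means and typically leaves relative variance around 40% under PDI, probably by suppressing both tails. It could lead us to approve a process that makes polydisperse vesicles.

Distributions will be fitted by iterative maximum likelihood from a uniform start, ending when chi-squared between measured and modelled mean squared displacement histograms moves by less than 1%. Bin fractions pᵢ at diameters dᵢ will give the mean, m = Σpᵢdᵢ, and relative variance, RV = Σpᵢ(dᵢ − m)²/m².

Cycling will be dropped only if uncycled batches consistently have both RV and PDI below 0.1. Split verdicts will count as unresolved, and every reported value will carry its weighting.

We will run bead standards and look for aggregates if RV and PDI differ by more than 0.08, or if m falls over 20% below the DLS diameter, allowing 40% when PDI approaches 0.3. These tolerances have a limited empirical basis, and meeting them does not establish the true width.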